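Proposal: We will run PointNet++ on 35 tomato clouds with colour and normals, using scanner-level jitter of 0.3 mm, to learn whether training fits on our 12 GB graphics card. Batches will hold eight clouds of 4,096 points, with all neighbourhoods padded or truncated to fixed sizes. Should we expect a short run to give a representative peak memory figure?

Review: Realistic noise on so few examples would ordinarily concern me, because it probably leaves a network free to memorise positions. With such clouds it may contribute nothing, while jitter that destroys organ shapes, at 4-11% of plant height, can be worth about 15 points of stem F1.

Your run may well overfit, but that matters only if you are judging its predictions, and you are measuring memory. Jitter changes the numbers inside the tensors, while your fixed batch, point and neighbourhood counts determine their sizes. Any jitter strength will therefore give the same answer.

Expect a representative figure. Run a few complete epochs as proposed and record the peak.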